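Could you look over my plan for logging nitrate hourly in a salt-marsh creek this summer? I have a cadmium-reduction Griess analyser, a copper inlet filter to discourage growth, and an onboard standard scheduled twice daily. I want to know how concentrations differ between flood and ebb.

Swap that filter for 0.45 µm polyethersulfone in a plastic intake. Copper filters cut the Griess nitrate signal by a fifth to well over half, an effect established in one estuarine system. The tides still show, and your standard will give no warning: it bypasses the inlet, and with cadmium even clean standards passed through copper can read correctly. Test any indispensable copper part, including a guard, against plastic in freshly collected high-tide and low-tide creek water, and remove it if it reads low. Otherwise, leave all copper off the intake.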